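An enzymologist would naturally assume that removing one of three cysteine anchors destroys an iron-sulfur cluster. Yet after chemical rebuilding, such an enzyme can keep much of its activity, probably because plentiful iron and sulfur fill the damaged site.

A pharmacologist might equally expect silence from an adrenergic receptor mutated to uncouple it. Overexpressed, it still raises calcium, probably through amplification of a small signal. In each case, generous conditions make an incomplete defect look slight.

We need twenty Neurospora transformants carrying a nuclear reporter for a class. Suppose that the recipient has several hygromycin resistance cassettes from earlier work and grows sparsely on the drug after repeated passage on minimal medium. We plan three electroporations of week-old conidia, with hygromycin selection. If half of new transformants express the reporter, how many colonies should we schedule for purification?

The tempting answer, forty, equates an impaired marker with a dead one. The old cassettes resemble the damaged enzyme, while plating millions of spores and letting survivors multiply provides the amplification. Sparse growth gives reason to suspect untransformed survivors. If they made up four colonies in five, forty picks would supply only four useful strains.

No number is dependable until the recipient is checked. In Phytophthora sojae, G418 selection can be repeated when the resident nptII has lost all detectable expression and resistance, even though its DNA persists, but incomplete silencing crowds the plates with false positives. For Neurospora this remains something to test. Schedule drug-free subculture, growth tests and RT-PCR first, and accept only an isolate with no resistance, no transcript and no colonies after a mock transformation of viable spores. Otherwise use another marker. Then pilot the plasmid and divide twenty by the fraction of colonies that express the reporter.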